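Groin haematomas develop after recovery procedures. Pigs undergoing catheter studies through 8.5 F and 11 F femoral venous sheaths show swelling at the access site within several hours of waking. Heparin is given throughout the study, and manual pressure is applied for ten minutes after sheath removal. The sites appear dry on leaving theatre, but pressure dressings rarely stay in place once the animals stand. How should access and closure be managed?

Close each site with a figure-of-eight suture and let the heparin wear off, or reverse it, before pulling the sheaths. Most likely, a fragile clot is giving way when the pig stands.

Check the activated clotting time and aim for under about 180 seconds. If necessary, give protamine at up to 1 mg per 100 units of heparin still active, over ten minutes, watching for hypotension and pulmonary hypertension. Take deep subcutaneous bites around the sheath with size 0 suture, staying above the vessels, and tighten as it comes out. Compress for 15 to 20 minutes, then flex the hip to test the seal. Skip the dressing, provide analgesia and a quiet, lightly sedated first hour, and remove the stitch the next day.

The other likely cause is an unnoticed arterial nick. Use ultrasound and a 21 G micropuncture needle, entering only the front wall, below the inguinal ligament. Put one sheath in each groin if possible.

Scan the next swelling with colour Doppler, since a pulsatile jet or to-and-fro flow indicates arterial injury. Rapid expansion, pallor or tachycardia needs compression and the vet immediately.

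If haematomas persist, preclose with a Perclose device or move the larger sheath to the external jugular, where your catheter route allows.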